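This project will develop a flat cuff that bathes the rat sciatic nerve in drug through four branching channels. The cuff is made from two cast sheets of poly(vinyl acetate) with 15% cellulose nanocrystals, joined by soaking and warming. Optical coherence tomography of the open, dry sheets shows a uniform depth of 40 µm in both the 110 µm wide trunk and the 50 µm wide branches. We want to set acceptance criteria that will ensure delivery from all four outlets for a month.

Images of open, simply cast grooves overstate the finished channel, because this composite retains only about a quarter to half of the depth through soaking and thermal bonding. Acceptance will therefore rest on sealed cuffs, with tomography checked against cut sections.

To protect the shape, sheets vacuum-dried for a week at 60 °C will remain on their molds or slabs for pressing between PTFE at 90 °C for one hour. Test pieces will determine the lowest adequate pressure. After cooling and demolding, the sheets will be soaked overnight in deionized water at 20 °C and bonded at 50 °C for 15 minutes.

The trunk will be replaced with parallel 50 µm channels, since a wide, wet roof can stick down after implantation despite pressing. Support for that width is limited and does not cover cuffs, so we will reimage them after explantation.

Each segment's resistance will be estimated as 12μL/[wh³(1 − 0.63h/w)], using viscosity μ, length L, width w and bonded height h. A submerged cuff flushed with air must bubble at all four outlets and nowhere else.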